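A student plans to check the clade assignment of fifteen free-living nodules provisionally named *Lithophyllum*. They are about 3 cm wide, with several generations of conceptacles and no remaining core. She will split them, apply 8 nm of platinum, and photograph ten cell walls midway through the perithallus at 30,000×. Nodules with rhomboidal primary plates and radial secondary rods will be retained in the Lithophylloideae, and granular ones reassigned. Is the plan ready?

Notice that failure to see a character in one place will count as its absence from the whole specimen. Such a rule is safe only if that place reliably displays the character. Otherwise its errors run in one direction, and true members of the group are thrown out.

The perithallus can be just such an unreliable place. Although solidly calcified, it often presents its primary crystallites as rough grains, possibly because the mineral has been reworked. Ten walls could all look granular in a true *Lithophyllum*, and the student would reassign it. Epithallial walls give clear rhomboids only now and then.

She should therefore move the scoring to the hypothallus before starting. With the cores gone, the original basal layer may be missing, so she should scan for a buried conceptacle and find the prostrate cells that cover its roof near the pore canal. Between these filaments, the outermost wall layer should show closely packed rhomboids about 0.3–0.4 µm across when seen face-on. Several cells should agree. Because this advantage has not appeared in every laboratory, she should check both tissues in a sequenced specimen first.

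Granules in the perithallus do not cancel plates in the hypothallus. If a nodule offers no hypothallus, she can try the side walls of epithallial and meristem cells, and if those yield only irregular grains, she should record "undetermined" and leave the name alone.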